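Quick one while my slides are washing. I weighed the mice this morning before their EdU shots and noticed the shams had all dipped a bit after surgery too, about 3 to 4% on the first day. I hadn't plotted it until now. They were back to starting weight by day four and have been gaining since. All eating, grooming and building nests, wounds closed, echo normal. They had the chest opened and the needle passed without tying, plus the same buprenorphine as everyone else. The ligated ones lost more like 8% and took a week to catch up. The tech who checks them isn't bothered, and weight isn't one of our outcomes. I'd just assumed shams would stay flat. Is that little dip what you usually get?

Yes, that's a normal sham response. A 3 to 4% dip on the first day, with recovery by day four, is about what I'd expect after opening the chest.

Shams still go through anesthesia, ventilation and a thoracotomy, so they eat and drink less for a day or so, and buprenorphine can blunt their appetite too. In a 25 g mouse, that loss is a gram at most, much of it gut contents and water. The ligated mice have an infarct to recover from as well, so losing around 8% and taking a week to catch up also fits.

With normal echoes, closed wounds, nest building and steady gains since, I agree with your tech. There's nothing to change, so carry on with the EdU shots as planned, and keep the plot as a handy reference for normal recovery in your next cohort.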